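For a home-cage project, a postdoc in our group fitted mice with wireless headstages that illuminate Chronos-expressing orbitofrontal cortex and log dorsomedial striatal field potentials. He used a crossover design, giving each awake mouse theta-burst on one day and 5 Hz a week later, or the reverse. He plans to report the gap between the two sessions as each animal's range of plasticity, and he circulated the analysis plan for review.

Add a session with test pulses alone, and judge each protocol against it separately. Subtracting one protocol from the other presumes that they push in opposite directions, as in slices. That holds in some awake preparations, but in this pathway both are likely to resemble controls, making his range mostly noise.

He should log 30 minutes before and after each induction or matching wait, compute 100 × amplitude / mean baseline amplitude minute by minute, and average each mouse's channels. The effect is that mouse's change with induction minus its change without, summarized across mice with a confidence interval.

He should finish with five minutes at 60 Hz, provided the headstage can sustain it. This should depress the response sharply and show that it can move. It belongs last because recovery over days is uncertain.

These expectations come from sparse evidence, other labs have mixed outcomes, and repeated sessions may behave differently. He needs those added sessions to learn which protocols work in his hands.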